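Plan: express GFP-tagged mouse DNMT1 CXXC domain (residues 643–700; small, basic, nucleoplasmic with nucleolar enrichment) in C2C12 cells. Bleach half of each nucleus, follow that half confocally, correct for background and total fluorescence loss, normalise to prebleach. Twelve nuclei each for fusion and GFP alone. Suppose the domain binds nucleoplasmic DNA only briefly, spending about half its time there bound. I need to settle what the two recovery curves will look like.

The bleached half will usually include nucleoli, so nucleolar retention could contribute to slow recovery. To dominate, nucleoli would have to hold much of the protein and release it slowly. At roughly a tenth of nuclear volume, with a few-fold enrichment, they hold a minority, and small basic proteins generally exchange there within seconds. They may add a modest tail, but this pushes the same way as DNA binding and will not change the order of the curves.

GFP alone should recover quickly, with a half-time of roughly a second, depending on nuclear size. The extra 58 residues slow free diffusion by less than about 10%. Brief binding for half the time, however, halves the effective diffusion coefficient. The fusion should therefore give a smooth curve lying below that of GFP, with a half-time roughly twice as long or a little more.

Because total fluorescence loss is corrected, both curves should level off near 1. I expect clearly slower but essentially complete recovery for the fusion, with no appreciable immobile fraction.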